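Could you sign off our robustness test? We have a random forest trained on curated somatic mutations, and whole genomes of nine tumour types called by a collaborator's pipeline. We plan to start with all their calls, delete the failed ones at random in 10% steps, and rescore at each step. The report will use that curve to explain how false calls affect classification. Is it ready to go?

Not quite. Deleting at random treats all errors as interchangeable, and it thins every kind at the same rate. The curve therefore cannot distinguish many mildly harmful kinds from one very harmful kind. The latter is a real possibility whenever a process repeats its mistakes, probably because a consistent bias misleads a model more than scatter does.

If your collaborator's pipeline favours one false substitution, each step will remove only a tenth of the original supply. You could conclude that most failed calls must go before accuracy returns, when one class would have done most of the job. Using a random forest doesn't protect you.

In a neural tumour-type classifier, taking out one context-specific artefact can close around four-fifths of the gap while every other failed call stays. This isn't established across pipelines, so add a targeted arm.

Compare failed, passing and training calls across the 96 trinucleotide classes, matching tumour types. Pick classes that are inflated in several unrelated cancers, and look at their wider context, particularly runs of a single base. Remove the flagged calls of each candidate alone, rescore with the same forest, and express the gain as a fraction of the full gap. Then confirm the best in held-out tumours, against deletion of the same number of failed calls from other classes.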